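When two substances register at the same place, the signal tends to be assigned entirely to the expected one.

In leaves engineered to make the drug precursor taxadiene, adding the enzyme HMGR raises a native compound with nearly the same chromatographic retention and the same main ions. Yield seems to improve, although that compound appears even without the taxadiene-making enzyme.

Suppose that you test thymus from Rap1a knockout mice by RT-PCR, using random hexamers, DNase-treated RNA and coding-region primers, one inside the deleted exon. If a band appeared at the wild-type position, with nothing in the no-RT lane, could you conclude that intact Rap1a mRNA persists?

Position is again the only identifier, so anything sharing it will be counted as the target.

| Role | Leaf | Thymus |
|---|---|---|
| Target | Taxadiene | Rap1a mRNA |
| Mimic | Native compound | RNA from retrocopies (reinserted spliced messages) |
| Shared reading | Retention and ions | Product length |
| False verdict | Yield rose | Knockout failed |

You could not. Mouse Rap1a's transcribed retrocopies keep both primer sites, so true nulls give this result. Better chromatography can part the leaf compounds, but a longer gel won't part equal-length products.

- Search the genome for intronless copies first.
- Choose a restriction site unique to the parent.
- Digest both genotypes, confirming complete cutting with pure parental product.
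- Look for loss of the fragments in knockouts, and sequence several clones of what remains.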